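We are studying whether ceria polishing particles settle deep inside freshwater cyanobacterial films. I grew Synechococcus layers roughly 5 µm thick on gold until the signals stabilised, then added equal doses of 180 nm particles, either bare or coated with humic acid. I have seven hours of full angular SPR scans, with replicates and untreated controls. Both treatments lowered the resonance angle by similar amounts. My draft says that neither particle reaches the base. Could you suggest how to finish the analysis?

Hold that conclusion until you have examined the depth of the dips. Loosening at the base of a biofilm can drive the angle down for longer than your run, even while particles accumulate there. Their scattering can reveal them sooner by making the resonance shallower.

Return to the raw scans and fit each minimum locally, without rescaling individual curves. Take the minimum reflectivity at each time, subtract its value at injection, and then subtract the corresponding change in the untreated films. Compare the treatments by how quickly and how far this quantity rises, counting only sustained changes larger than the spread among controls and replicates. A rise suggests entry despite the falling angle.

Do not use the waveguide feature to settle the question, because it may fade away in such thin layers. If possible, repeat for 24–48 hours to see whether the angle eventually exceeds baseline. This readout is not established for cyanobacteria, and film restructuring can raise reflectivity too, so check particle depth with confocal sections before revising the draft.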